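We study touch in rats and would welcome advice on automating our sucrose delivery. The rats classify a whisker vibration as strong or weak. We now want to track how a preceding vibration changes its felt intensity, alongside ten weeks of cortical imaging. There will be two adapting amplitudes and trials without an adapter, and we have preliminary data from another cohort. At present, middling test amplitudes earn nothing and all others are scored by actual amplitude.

Change the scoring before introducing the adapters. If adaptation weakens the sensation, rats will mostly lose sucrose by calling strong vibrations weak, even with the middle range unpaid. They can recover it by lowering their criterion after an adapter, which would masquerade as waning adaptation.

Once unadapted performance is stable and unbiased, intermix the conditions and model them together:

Pr(strong) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c).

Amplitude x is relative to the trained boundary, Φ is the cumulative normal, λ covers lapses, and S_c is noise. D captures decision bias common to all conditions, while P_c captures each adapter's perceptual effect and equals zero without one.

Take starting priors from your other cohort. After every condition has occurred, recompute the posterior with each response. Deliver sucrose for "strong" above the mean estimate of P_c and "weak" beneath it, omitting D so that response habits stay unprofitable.

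This assumes estimation outruns the rats' criterion learning. That is unproven for whisker tasks, so simulate learning rats first and monitor daily estimates for shrinkage.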